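Dear colleague,

Any fixed test condition favours the candidates that happen to work best near it. A drug packed in acid-resistant polymer can look excellent in standard simulated gut fluid, yet release poorly at the lower pH reported in fed monkeys, probably crystallizing while the polymer stays undissolved.

Conversely, a DNA strand that senses a small molecule by refolding can look useless at one temperature and signal clearly at another, probably because its resting shape changes. Each verdict holds only at its setting. Now to your plan.

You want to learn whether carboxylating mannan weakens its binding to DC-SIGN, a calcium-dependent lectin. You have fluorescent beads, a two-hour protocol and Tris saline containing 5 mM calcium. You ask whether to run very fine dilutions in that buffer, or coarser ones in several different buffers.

Your two ligands may have different requirements, so a lone buffer could magnify their difference. Calcium is your equivalent of pH or temperature, and you might dismiss the modified mannan as unfairly as that sensor strand.

Take the second course. With human mannan-binding lectin, 5 mM calcium can understate carboxylated mannan's relative binding, even in huge excess over the carboxylates. From 30 mM, part of the loss is recovered, for reasons still unclear. Lectins differ, so DC-SIGN needs its own test. Run twofold dilutions of both polymers, with blanks, at 5, 30 and 100 mM throughout the assay. Check whether the concentrations giving equal, unsaturated signals draw closer as calcium rises.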